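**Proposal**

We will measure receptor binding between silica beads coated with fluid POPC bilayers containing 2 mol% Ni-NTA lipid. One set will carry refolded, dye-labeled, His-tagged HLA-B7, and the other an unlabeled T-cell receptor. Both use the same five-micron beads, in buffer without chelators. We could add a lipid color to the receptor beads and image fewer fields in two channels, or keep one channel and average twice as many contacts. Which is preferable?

**Review**

Loss of protein through nickel stripping is little concern, since the buffer has no chelator. What matters more is that a mixture produces like pairs as well as unlike pairs, and an overall average assumes that the like pairs contribute nothing. Proteins anchored on opposing fluid surfaces can violate that assumption, probably because concentration and alignment let marginal interactions reinforce one another.

Any HLA gathering between two HLA beads would then be credited to the receptor. Doubling the count would tighten the error bars around an overestimate.

Take the two-channel option. On Ni-NTA giant vesicles, refolded, labeled class I peptide-MHC can cause adhesion and accumulate at contacts with no receptor, whereas proteins such as CD2 and CD80 do not. Having no recognized self-interaction is thus no assurance. Rigid beads make smaller contacts, so the same behavior here is only a suspicion, and it needs a direct test.

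Image HLA beads alone at the intended density, alongside CD58 beads alone and a CD2 plus CD58 mixture. Divide background-subtracted contact intensity by the sum of the two free surfaces, and do likewise for a lipid dye, since silica can distort the optics. If HLA binds itself, its ratio should exceed both the lipid's and that of CD58 alone. Repeat with at least three preparations, then report HLA–HLA and HLA–receptor contacts separately.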